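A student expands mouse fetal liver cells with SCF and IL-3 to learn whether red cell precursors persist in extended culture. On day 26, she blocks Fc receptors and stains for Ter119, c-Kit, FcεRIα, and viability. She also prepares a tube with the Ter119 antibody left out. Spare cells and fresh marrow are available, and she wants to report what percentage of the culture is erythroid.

Most people would first count everything brighter than the tube lacking Ter119, the fluorescence-minus-one (FMO) control.

**Why could that mislead her?** By day 26, mast cells may dominate. They bind antibodies nonspecifically despite Fc block, forming a broad, dim population that would be counted as erythroid. An FMO cannot reveal binding by an antibody it omits.

**How should she set the gate?** She should stain with the full panel, replacing anti-Ter119 with a control of the same isotype, fluorochrome, and concentration. The boundary belongs above that tube's dim population, with the 99.5th percentile as an unvalidated starting point. All tubes should receive heparin with the Fc block, at the lowest dose that brings isotype staining near the FMO without dimming Ter119 in fresh marrow. Without heparin, she should still use the isotype gate.

**How can she test the explanation?** The evidence is qualitative and comes from marrow cultures, so she should keep an extra isotype tube without heparin. Events above the FMO boundary should be mainly FcεRIα-positive and should decline with heparin. Otherwise, she should investigate dead cells, antibody excess, and compensation.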